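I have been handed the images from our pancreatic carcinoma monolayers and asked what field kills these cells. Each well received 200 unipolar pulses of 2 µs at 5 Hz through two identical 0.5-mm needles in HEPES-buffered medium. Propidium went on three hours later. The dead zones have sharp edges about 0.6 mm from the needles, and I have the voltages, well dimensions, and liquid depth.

The pulses lasted only 2 µs. Gas on a thin cathode distorts the field with lethal trains of roughly 100-µs or longer pulses, so these matching needles are fine. Three-hour staining also precedes the overnight detachment and regrowth that can shrink lesions.

I will simulate the setup at 1 V as usual, measure from anode center to border perpendicular to the electrode line, and multiply the field per volt there by the applied voltage. Results vary between labs, so I will check that a second voltage gives the same threshold.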